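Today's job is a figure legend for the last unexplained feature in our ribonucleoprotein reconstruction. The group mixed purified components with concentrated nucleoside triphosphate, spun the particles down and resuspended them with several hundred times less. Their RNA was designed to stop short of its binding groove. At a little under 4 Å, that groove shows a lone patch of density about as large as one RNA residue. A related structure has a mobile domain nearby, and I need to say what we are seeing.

Calling this the mobile domain could turn a leftover reagent into a mechanism. The patch is far too small for a domain, and the empty groove was bathed in triphosphate that may have survived the spin and dilution. So I will try that nucleotide first, looking for base stacking and phosphates beside basic residues or magnesium. If it holds up in the half-map withheld from refinement, my legend will say it probably comes from sample preparation. Otherwise, ambiguous density stays unmodeled. Precedent is slight, so I will request a nucleotide-free control.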